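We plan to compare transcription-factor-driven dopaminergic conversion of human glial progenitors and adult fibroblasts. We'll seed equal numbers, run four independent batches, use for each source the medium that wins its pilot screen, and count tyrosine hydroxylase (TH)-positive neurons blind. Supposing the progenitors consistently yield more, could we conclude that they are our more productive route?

**Best answer:** Contests between unlike starting materials often mislead, because one set of conditions can suit one entrant and handicap the other. In this field, the standard NDiff227 medium with CHIR99021, SMAD inhibitors and valproate holds glial progenitors to about a twelfth of the TH efficiency they reach in B27/Neurobasal without those additives. Yet stripping out the additives hurts fibroblasts.

For that bias to arise, both sources must be made to share a recipe. Yours will each have a medium selected on their own performance, so the ordinary reading holds.

Go ahead, and report TH-positive neurons per cell seeded, with the variation between batches. If the gap clearly exceeds that variation, you can conclude that the progenitor route is the more productive of the two, with each source in its own chosen medium.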